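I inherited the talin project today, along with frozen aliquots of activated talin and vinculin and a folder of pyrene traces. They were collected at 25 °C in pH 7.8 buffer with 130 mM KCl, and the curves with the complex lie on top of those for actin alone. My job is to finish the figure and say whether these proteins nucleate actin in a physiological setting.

I can't call this negative yet, because only the salt resembled a cell. That much KCl screens binding, and these runs lacked the warmth and lower pH that help actin assemble. Even a good complex could look dead.

I'll reset all three at once to 37 °C, pH 7.0 measured warm, and 100 mM KCl, since nothing assures me of activity at higher salt. I also need proof that the aliquots work, so I'll include 25 mM KCl at 20 °C and pH 7.8. Each maximum slope gets divided by its own actin-only value.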